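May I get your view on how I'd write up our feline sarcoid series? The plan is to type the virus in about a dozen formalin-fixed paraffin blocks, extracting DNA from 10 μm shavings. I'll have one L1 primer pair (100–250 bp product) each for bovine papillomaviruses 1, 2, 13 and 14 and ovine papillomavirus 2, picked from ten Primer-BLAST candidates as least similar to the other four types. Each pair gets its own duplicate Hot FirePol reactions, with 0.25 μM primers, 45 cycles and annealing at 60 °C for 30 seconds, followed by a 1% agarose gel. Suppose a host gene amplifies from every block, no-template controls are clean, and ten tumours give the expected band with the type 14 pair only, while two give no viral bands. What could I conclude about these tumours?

The interpretation depends first on whether a band from the type 14 pair identifies that virus. These papillomaviruses are related, and 45 cycles can allow mismatched primers to amplify. For another panel member to explain the result, however, it would have to amplify with primers selected to differ from it while failing with its own matched pair in all ten tumours. That is unlikely, particularly as BPV-14 is the type characteristically associated with feline sarcoids. A 1% gel sizes short products only roughly, but clean no-template controls argue against primer dimers and widespread reagent contamination, while two host-positive tumours without bands argue against a routine feline genomic product. Sequencing representative amplicons would confirm the identity.

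The negative reactions carry less weight. Formalin fragments DNA, and host amplification demonstrates adequate preservation only for targets of similar or shorter length. Products of 100–250 bp suit this material, and sarcoids generally carry multiple viral copies per cell, so widespread failure is unlikely. An individual block could still contain little tumour, poorly preserved DNA or a virus outside the panel. Likewise, without positive templates, the sensitivity of the other four pairs is unmeasured. This limits claims about excluding coinfection but does not undermine the ten positives.

The series can be reported as showing BPV-14 DNA by type-specific PCR in ten of twelve tumours, with no detection of BPV-1, BPV-2, BPV-13 or ovine papillomavirus 2. The other two should be described as having no viral DNA detected with this panel, which neither proves them virus-free nor overturns their histological diagnosis. The findings support BPV-14 as the predominant associated type, although PCR alone does not establish causation.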